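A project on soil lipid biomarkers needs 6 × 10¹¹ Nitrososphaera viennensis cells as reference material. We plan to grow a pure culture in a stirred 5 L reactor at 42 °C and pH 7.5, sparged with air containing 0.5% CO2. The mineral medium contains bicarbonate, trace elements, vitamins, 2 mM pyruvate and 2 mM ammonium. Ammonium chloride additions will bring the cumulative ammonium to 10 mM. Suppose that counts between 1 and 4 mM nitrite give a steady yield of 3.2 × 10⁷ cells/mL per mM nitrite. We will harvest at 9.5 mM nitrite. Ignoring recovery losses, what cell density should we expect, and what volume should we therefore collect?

We start with the straight extrapolation: 9.5 × 3.2 × 10⁷ gives 3.0 × 10⁸ cells/mL, so 6 × 10¹¹ cells would take about 2.0 L. But nitrite records ammonia oxidized, and it accumulates whether or not the cells doing the oxidizing are dividing. Our calibration links the two only up to 4 mM, and more than half of the predicted cells would have to appear beyond that range.

We can dismiss some ways the link might break. Bicarbonate and continuous CO2 supply ample carbon, and holding pH at 7.5 prevents acidification. Assimilation takes only a small share of the nitrogen, so 10 mM ammonium can support the target nitrite. Stepwise feeding limits ammonia exposure, and pyruvate protects against peroxide, although we don't know how much will remain late in the run.

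We cannot dismiss the effect of accumulating nitrite, or of a trace nutrient running short. Ammonia oxidizers can keep turning over substrate while growth slows or stops, spending the energy on maintenance and stress. A culture that stalled near 4 mM could therefore still reach 9.5 mM and look successful by our harvest criterion. Cells attaching to the reactor walls would likewise make nitrite without appearing in the liquid we collect. We don't know where this strain's yield falls off in this medium, and a steady yield at lower concentrations cannot tell us.

What our counts support is 4 × 3.2 × 10⁷, or about 1.3 × 10⁸ cells/mL. If growth stops there and the cells stay intact and suspended, we need 4.7 L, and the full reactor holds about 6.4 × 10¹¹ cells.

So we should expect roughly 1.3 to 3.0 × 10⁸ cells/mL, with the upper figure an untested best case. Collecting only 2 L risks leaving us with less than half the material we need. We plan to harvest the whole 5 L, and count the cells directly just beforehand to confirm the total.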